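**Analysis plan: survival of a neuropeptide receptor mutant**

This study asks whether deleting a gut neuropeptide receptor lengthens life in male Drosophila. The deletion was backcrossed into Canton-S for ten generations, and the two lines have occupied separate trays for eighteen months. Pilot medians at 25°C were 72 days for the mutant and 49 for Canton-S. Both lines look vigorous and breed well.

A survival curve reflects both a stock's genes and whatever has been passed down in its vials. Nora virus commonly travels this way, in feces, without obvious illness. An infected control can give an isogenic mutant a false advantage of about 30–60%, which recurs in every cohort. The size is uncertain, but our 49-day baseline warrants investigation.

**Screening.** Each stock will undergo RT-qPCR for Nora, Drosophila A, C, and sigma viruses at three weeks of age or later, with positive and host-gene controls.

**Cleaning.** If any is positive, embryos from all lines will receive 3% bleach for three minutes, then two distilled-water rinses of one minute each. This will not clear sigma virus. Bacteria will come from cultured commensals, never from untested feces or spent medium.

**Verification.** Allowing at least two generations, we will retest before collection. Clean lines will be flipped separately, and aged flies from every cohort checked for reinfection.

**Inference.** Medians from three independent cohorts, including Oregon-R as a second wild type, will enter an ANOVA with Tukey correction. A persistent gap will lead to genetic rescue. If Canton-S catches up, we will claim no extension.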